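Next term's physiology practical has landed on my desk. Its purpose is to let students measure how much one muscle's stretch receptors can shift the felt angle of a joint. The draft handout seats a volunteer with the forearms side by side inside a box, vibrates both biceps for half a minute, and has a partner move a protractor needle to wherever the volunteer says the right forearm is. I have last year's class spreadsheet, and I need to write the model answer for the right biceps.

I cannot label those numbers as the effect of the right biceps alone. The needle tracks one forearm, but the brain seems to compare the two when they lie parallel. Vibrating the left as well should trim the illusion by 2–3°, about a fifth, so I will label last year's values as two-arm, parallel measurements.

The main edit to the handout is to swing the left forearm outward about 90°, keeping it equally elevated. Its vibration should then make very little difference.

Students will contract both arms' flexors at the test angle for three seconds at 30–50% effort and give a baseline judgement. They will judge again after 30 seconds at 70–80 Hz and about 1 mm, with vibration continuing. Baseline minus vibrated angle, measured above horizontal, gives the illusion.

The expected reduction is based on little data, all from young men, so I will have the class check it. They will try both postures with the left vibrator on and off, three times each in random order, resting until their baselines return.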